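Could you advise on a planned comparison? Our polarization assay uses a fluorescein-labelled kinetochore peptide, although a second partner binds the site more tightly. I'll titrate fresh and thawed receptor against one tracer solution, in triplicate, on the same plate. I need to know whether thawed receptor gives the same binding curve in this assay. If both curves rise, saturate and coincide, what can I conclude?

Your peptide carries a dye, and such additions can alter solubility or binding. That misleads people when the conjugate is taken to represent the native molecule. Indeed, when a labelled peptide is insoluble or weak, it is best to label a tighter partner and use the original, unlabelled, to displace it.

Your dye may well shift the affinity too. However, your question concerns binding to this very conjugate, so any dye effect belongs to what you want to measure. Coinciding curves would show that thawed receptor performs like fresh in this titration, within your replicate error. Keep your tracer and run the comparison as planned.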